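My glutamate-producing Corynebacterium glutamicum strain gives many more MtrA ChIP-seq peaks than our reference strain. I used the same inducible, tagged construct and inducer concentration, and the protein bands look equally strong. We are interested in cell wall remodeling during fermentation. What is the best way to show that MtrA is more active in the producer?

Equally abundant regulators can differ about fivefold in phosphorylation, and less phosphorylation sometimes yields more peaks. Your counts therefore cannot establish activity, and either strain could have hidden sites. Redo both at a low dose and one about four times higher, quantifying phosphorylation with Phos-tag each time. Treat sites passing the same threshold in both strains, at whichever dose, as shared. Then relate per-site enrichment to phosphorylation, inside and outside promoters separately. Reports from different labs disagree, so verify MtrA's behavior with ChIP in a kinase knockout of whichever strain is more phosphorylated.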